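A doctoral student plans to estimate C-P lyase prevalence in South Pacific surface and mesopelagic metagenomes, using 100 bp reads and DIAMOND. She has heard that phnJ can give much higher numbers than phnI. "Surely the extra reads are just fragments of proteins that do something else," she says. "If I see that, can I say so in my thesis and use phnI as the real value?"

**1. What should she expect?**

Across much of the surface ocean, phnJ comes out around ten times higher than phnI, even with curated references and tailored cutoffs. In pooled global samples, phnJ increases toward the mesopelagic and mostly matches Actinomycetia, whereas phnI decreases and matches Alphaproteobacteria.

**2. Can she state her explanation and rely on phnI?**

No. She can offer false matches as a possibility, but incomplete references could instead be hiding phnI reads. Being lower doesn't make phnI correct. If one lineage supplies the excess, she should search about 100 of those reads against a general protein database, and look for the partner genes in its genomes and her references. Removing proven false hits or adding missing references is the first remedy to try, though its success is unproven.

**3. What goes in the thesis?**

She should count phnI, phnJ and phnM, normalize for length, copy number and housekeeping genes, and compare abundance, taxonomy and depth trends. She claims pathway results where all three agree, and presents the rest gene by gene as unresolved.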